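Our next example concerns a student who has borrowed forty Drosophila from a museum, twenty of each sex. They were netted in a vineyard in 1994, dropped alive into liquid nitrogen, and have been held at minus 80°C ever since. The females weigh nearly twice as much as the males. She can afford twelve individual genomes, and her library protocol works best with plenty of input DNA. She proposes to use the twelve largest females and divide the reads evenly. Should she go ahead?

A hasty answer would send her to the males because these are museum flies, and she would lose input DNA for nothing. Think about when that advice applies. Among tiny insects dried in air and kept for a century or two, a 1 mg male can give a good genome while larger females more often disappoint, perhaps because they rot for longer before they dry. Preservation then seems to matter more than mass. Even there, labs disagree, and you would check by comparing the sexes within a collection.

Her flies went alive into liquid nitrogen and stayed frozen. Neither sex spent any time slowly drying, so more tissue should simply mean more DNA.

She should therefore take the twelve females, extract as usual, and measure yield and fragment length. She can pool the libraries equally, confirm mapping and duplication with a shallow run, and sequence to her target depth. An ordinary contingency will do, with no extra allowance on account of sex. Her plan is sound.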